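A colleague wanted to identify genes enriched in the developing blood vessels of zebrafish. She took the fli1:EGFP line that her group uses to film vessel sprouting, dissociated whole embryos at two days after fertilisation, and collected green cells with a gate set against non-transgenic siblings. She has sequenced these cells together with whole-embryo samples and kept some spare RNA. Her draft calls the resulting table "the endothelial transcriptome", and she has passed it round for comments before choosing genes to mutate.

The line was chosen because it films well, yet fli1:EGFP also labels pharyngeal arch mesenchyme and some blood cells. A viewer easily ignores these while following a vessel. The cytometer collects them, so a jaw cartilage gene could appear in this table as endothelial. Subtracting a blood profile would still leave the arches.

My main recommendation is to reconsider the label. She could use a more restricted enhancer, or require a second colour, such as a kdrl reporter, after confirming that the two overlap only in vessels. I cannot tell from the draft how mixed her sample is, and both the present line and any replacement need the following checks.

She should first scan entire two-day embryos at high gain and record every labelled structure. Next comes a small sort using several brightness cutoffs, with qPCR against whole embryos. The panel should include cdh5 for endothelium, a marker for each other structure recorded, and one for a tissue that stayed dark. Her spare RNA allows an early look.

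The pattern across markers decides the remedy. Residual transcripts from dark tissue point to carryover, for which a higher cutoff may help. Arch markers enriched as strongly as cdh5 point to the label itself. For a strictly endothelial transcript, enrichment should approximate p/f, with p the endothelial proportion of RNA in the sort and f that in the embryo. Any expression outside vessels lowers this, so one ratio should not be quoted as purity.

She should then divide the sequenced genes into intervals of about 0.5 in log2 abundance and count those annotated by in situ as vascular, ubiquitous, non-vascular or undetected. Some undetected genes will simply have been missed by staining.

If enrichment proves modest, the table should be renamed "fli1:EGFP-positive cells". It would remain useful for ranking candidates or as a control for mutant profiles, provided she stains for each chosen gene before mutating it.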